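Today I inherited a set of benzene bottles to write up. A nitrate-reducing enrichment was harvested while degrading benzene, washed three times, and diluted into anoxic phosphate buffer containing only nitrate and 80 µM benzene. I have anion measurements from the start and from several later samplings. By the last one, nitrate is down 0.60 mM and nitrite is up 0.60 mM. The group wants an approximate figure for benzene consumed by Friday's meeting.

My first question is what could have supplied the electrons. When a mixed enrichment is heavily diluted into medium with vitamins, other members can grow and reduce nitrate well before the benzene degraders start, apparently by using the additives. Converting that early nitrite would credit the culture with benzene it had not consumed.

These cells were washed and placed in plain buffer. There are no additives to use, and the old medium has been rinsed away. Benzene is the only donor supplied, so I will do the normal calculation.

1. I subtract each bottle's starting values so that I count only changes during the incubation. The figures I was given already do this.
2. I plot nitrite formed against nitrate consumed. The endpoint is one-for-one, so there is no sign of further nitrite reduction, which would have made my estimate too low.
3. I count the electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The second term, which covers denitrification, is zero here. That leaves 1,200 µM of electron equivalents.
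4. I divide by 30 electrons per benzene and get 40 µM. This is the same as dividing nitrite by 15.
5. I allow for carbon going into cells by dividing nitrite by about 10 instead, which gives 60 µM. Growth should be slight in this buffer, so I favor the lower end.
6. I compare the range with the dose. It amounts to half to three quarters of the 80 µM supplied, so the benzene can account for all the nitrite.
7. I repeat the arithmetic for each bottle so that an average does not hide an inactive one.

On Friday I will report approximately 40–60 µM benzene consumed, stating that it is estimated from nitrite and giving the two yields I assumed.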